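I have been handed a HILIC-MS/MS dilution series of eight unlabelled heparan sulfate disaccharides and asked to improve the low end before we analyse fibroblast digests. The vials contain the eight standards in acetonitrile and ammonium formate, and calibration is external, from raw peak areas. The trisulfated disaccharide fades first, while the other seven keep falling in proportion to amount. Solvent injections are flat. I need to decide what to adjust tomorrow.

Before blaming fragility, I ask whether anything added at a fixed level could be setting a floor. That can happen with an analogue internal standard such as ΔUA,2S-GlcNCOEt,6S, whose background can swamp small amounts of the similar ΔUA,2S-GlcNAc,6S. But these vials are calibrated externally and contain no internal standard. There is no spike to contribute background, and the solvent injections are already the appropriate blanks.

So I will take the ordinary reading, that the trisulfated compound is probably losing signal through sulfate loss, adduct formation or adsorption.

Tomorrow I will acquire full scans of a mid-level standard and look at its retention time for desulfated ions, sodium adducts and other charge states. If desulfation is prominent, I will lower the source voltages and temperature. If adducts dominate, I will make fresh mobile phase and look for sources of salt. To test adsorption, I will compare fresh dilutions with ones left standing in the vials.

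Then I will repeat the curve and confirm the lowest usable level with replicates. Matrix suppression will need its own check when the digests arrive.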